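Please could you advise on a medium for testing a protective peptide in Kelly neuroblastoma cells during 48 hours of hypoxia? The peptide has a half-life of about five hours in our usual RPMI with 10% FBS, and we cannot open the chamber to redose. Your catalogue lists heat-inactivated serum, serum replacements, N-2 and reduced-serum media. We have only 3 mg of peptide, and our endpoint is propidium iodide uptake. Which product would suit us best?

I would choose N-2, added at 1x to your usual RPMI without serum, provided hypoxia still kills your cells in it. Serum-starved neuroblastoma cells can largely escape hypoxic injury, probably because they spend less ATP making protein, which would leave your peptide nothing to prevent. However, serum peptidases are the likeliest cause of the short half-life, and N-2 is defined and also lacks albumin, which can bind peptides. At your present rate of loss, only about 0.1% of the dose would remain at 48 hours.

Kelly cells may degrade the peptide themselves, and some other cell types die more in hypoxia without serum, so I would proceed in this order:

1. Check the cells without peptide. Let them attach overnight in normal medium, ideally on poly-D-lysine, then rinse gently and compare N-2 with fresh 10% FBS medium. Aim for under about 10% propidium iodide positive cells after 48 hours in normoxia and 30 to 50% in hypoxia. If the switch alone harms them, step the serum down over several days, then recheck hypoxic death.
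2. Check stability using a few tens of micrograms. Incubate peptide in N-2 medium with and without cells, and measure what remains intact at 0, 6, 24 and 48 hours by LC-MS or HPLC.
3. Run the experiment in 96-well plates at 100 µL per well, dosing just before sealing. If potency is unknown, try 0.1 to 30 µM, with vehicle controls, a matching normoxic plate and detergent-killed wells. Add propidium iodide and Hoechst without washing, so that you keep the loose dead cells.

If the cells cannot tolerate N-2 alone, reduced-serum medium with 0.5 to 1% FBS is my second choice. It is also worth trying low-serum RPMI if the insulin in N-2 suppresses hypoxic death, though either may give too little injury. Heat-inactivated serum retains many peptidases, and serum replacements are often rich in albumin. If injury needs full serum, keep 10% FBS. In that case, or if the peptide disappears quickly even without serum, use a shorter, harsher exposure in low glucose, or consider a stabilised analogue.

Your 3 mg should be ample, since a 2 kDa peptide at 10 µM takes only 2 µg per well. Freeze it in single-use aliquots in low-binding tubes.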